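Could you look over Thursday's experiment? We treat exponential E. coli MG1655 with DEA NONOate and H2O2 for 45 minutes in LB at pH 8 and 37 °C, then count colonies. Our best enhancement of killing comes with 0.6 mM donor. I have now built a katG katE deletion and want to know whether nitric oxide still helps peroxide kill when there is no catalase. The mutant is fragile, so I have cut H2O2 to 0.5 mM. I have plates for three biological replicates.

Most people would keep 0.6 mM donor, but that would probably give you a false negative. About 0.03 mM already blocks respiration, which promotes iron reduction and Fenton damage. More NO helps in wild type by inhibiting catalase, yet it also protects against peroxide. In your mutant, the surplus brings protection that can cancel the remaining sensitization.

Make 0.06 mM donor with 0.5 mM H2O2 your priority. Around it, cross 0, 0.06, 0.15 and 0.6 mM donor with 0, 0.25, 0.5 and 0.75 mM H2O2. Gas loss changes exposure, so if possible find the lowest dose that stops oxygen consumption in your tubes and cover up to five times that.

From the surviving fractions, calculate I = log10[S(both) / (S(donor) × S(H2O2))] and plot it against donor dose. Negative values mean sensitization. At 0.5 mM H2O2, expect it with 0.06–0.15 mM donor and little or none with 0.6 mM. If it appears, test whether deleting flavin reductase (fre) removes it. Report no detectable second target only if the whole grid lacks sensitization.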